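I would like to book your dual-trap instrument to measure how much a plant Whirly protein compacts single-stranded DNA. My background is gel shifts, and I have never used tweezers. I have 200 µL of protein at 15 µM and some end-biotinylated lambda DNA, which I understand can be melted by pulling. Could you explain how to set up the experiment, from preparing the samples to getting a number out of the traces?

First check where your lambda's biotins are. Both must be on the same strand, or the tether falls apart on melting. Ordinary end-filled lambda has them on opposite strands, so you may need to buy the same-strand version before booking.

Your protein is plenty. Bring your gel-shift buffer, and make fresh 0.5 mL dilutions spanning 1 to 300 nM.

We'll catch one DNA between two streptavidin beads and pull past 65 pN in low salt, letting flow remove the free strand. If it stays, protein could couple the strands so they share the load and stretch less, mimicking compaction. We then record force against extension in your buffer, check that it matches a single strand, and record again in protein once the length settles. Allow two or three days for five to ten molecules per concentration.

Compaction is the fractional drop in extension at a stated force, so 15 µm falling to 12 µm at 10 pN is 20%.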